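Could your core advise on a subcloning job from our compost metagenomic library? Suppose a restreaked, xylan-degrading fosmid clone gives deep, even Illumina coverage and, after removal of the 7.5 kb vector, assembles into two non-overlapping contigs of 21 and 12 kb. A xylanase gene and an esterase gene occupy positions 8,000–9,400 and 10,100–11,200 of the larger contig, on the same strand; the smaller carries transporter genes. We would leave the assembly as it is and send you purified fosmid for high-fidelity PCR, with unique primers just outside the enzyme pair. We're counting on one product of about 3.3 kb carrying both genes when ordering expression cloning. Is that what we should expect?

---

The thing to explain is why one clone gives two contigs. A fosmid is circular, and an assembler may open that circle anywhere. If it opens within the insert, removing the vector from the middle leaves two pieces. A short repeat or other unresolved junction could also produce the split. Either way, 21 plus 12 kb gives a 33 kb insert, or 40.5 kb with vector, which is an ordinary fosmid size.

Could the contigs instead come from two different clones? Restreaking, even coverage and a total length that fits one fosmid all argue against it. A large collapsed duplication around the enzymes should likewise have shown up as a rise in depth.

Does the unknown order or orientation of the contigs affect this PCR? It would if the primers sat on different contigs, or if the target crossed a break. Here the pair starts 8 kb from one end of the larger contig and finishes nearly 10 kb from the other. Both genes and the 700 bp between them lie within continuous, deeply covered sequence, so rearranging the two contigs cannot change the distance between the primers. An internal misassembly remains conceivable, but nothing described points to one.

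From position 8,000 to 11,200 is about 3.2 kb, and primers just outside bring that to roughly 3.3 kb. This is a routine length for a high-fidelity polymerase on purified fosmid, and unique primer sites make additional products unlikely. Compost DNA can be GC rich, but that is ordinary PCR optimisation and would not alter the expected size.

Yes, I would expect one product of about 3.3 kb carrying both genes, with high confidence. Leave the assembly as it is and go ahead with the usual cloning order.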